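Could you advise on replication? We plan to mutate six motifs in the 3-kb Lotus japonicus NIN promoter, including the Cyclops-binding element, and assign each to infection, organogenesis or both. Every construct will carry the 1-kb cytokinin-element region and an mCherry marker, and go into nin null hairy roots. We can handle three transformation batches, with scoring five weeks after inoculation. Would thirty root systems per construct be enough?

Before settling on a number, look at the baseline that all your comparisons share, which uses an abbreviated regulatory region. A baseline that barely suffices can turn the loss of a helpful input into total failure. The missing sequence probably cushions such losses, though how is unresolved. Replication makes the resulting error more convincing, because every replicate has the same weakness.

Your 1-kb enhancer is such a baseline. Of thirty control root systems, expect only about a dozen to have infected nodules at three weeks, possibly more by your five-week scoring, even though most will make infection threads. The Cyclops mutant will lose both threads and nodules, and you would file it under "both", although nodules can form without that site. The other five motifs could be similarly overrated.

Build the series on about 5 kb instead, keeping roughly 2.4 kb upstream and 2.2 kb downstream of the 472-bp core. That preserves nodulation in the Cyclops mutant and raises infected-nodule rescue in the control to nearly nine in ten. Thirty transgenic root systems is then a reasonable start for detecting outright losses, though subtle effects will need more. Spread each construct across the three batches, with an intact control in each, and analyse the fractions with threads, any nodules and infected nodules separately, using fluorescent bacteria and confirming by sectioning.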